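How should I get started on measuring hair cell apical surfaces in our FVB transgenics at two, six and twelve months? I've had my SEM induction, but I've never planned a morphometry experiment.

Start with a pilot on two or three spare mice to settle preparation and imaging. Then plan on roughly six to eight transgenics and as many wild-type littermates at each age, balanced for sex. You need controls at every age because normal FVB/NJ inner hair cell cuticular plates can enlarge and develop a small knob by about four months, and overhang neighboring cells by six. The extent is uncertain, so define normal from your own controls at each age. The mouse is your replicate, and I'd add a couple of spares per twelve-month group.

Gently perfuse the cochlea with 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium chloride, and fix overnight at 4 °C. Decalcify in EDTA for two to three days, dissect, osmicate, dehydrate, critical point dry and coat with 5 to 10 nm of platinum. Drying shrinks tissue, so mix genotypes in every batch and, ideally, stagger births so all ages are processed together.

Image at fixed positions, such as 25%, 50% and 75% of cochlear length, at about 5 kV with constant magnification and working distance. Tilt until you're looking squarely at the surface, since a 30 degree error loses about 13% of the area.

Trace 15 to 20 inner and about 30 outer hair cells per position in Fiji, blinded, with exclusion rules set beforehand. Record knobs and bundle damage separately. Compare mouse means by two-way ANOVA for each cell type and position. Keep the other ear for phalloidin whole mounts, which work better where bundles hide the borders. Reserve a few for TEM, since aging can resemble pathological swelling by SEM, but a normal plate stays evenly dense inside.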